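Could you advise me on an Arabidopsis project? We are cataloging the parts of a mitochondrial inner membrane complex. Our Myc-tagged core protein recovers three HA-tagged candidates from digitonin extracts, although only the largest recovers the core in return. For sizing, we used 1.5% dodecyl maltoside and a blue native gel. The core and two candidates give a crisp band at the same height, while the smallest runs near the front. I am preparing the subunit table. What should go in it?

The smallest candidate needs another experiment before you classify it. Your dodecyl maltoside may have removed it while leaving a crisp core band.

1. Hold membrane protein concentration constant and try, for example, 1.5%, 0.5%, 0.15%, 0.08% and 0.04% detergent, plus your digitonin condition. Blot native gels for both tags and confirm that the core is still extracted. Labs disagree about where subunits are lost, so find your own threshold.
2. Include untagged plants for both antibodies. A large anti-HA background band could explain even your two apparent matches.
3. List candidates that reproducibly travel with the core and precipitate above negative controls in either direction. Genuine subunits can fail the return pull-down, so requiring it could wrongly shorten your table.
4. If the smallest stays absent at low detergent, consider tagging its other end. If it still only co-precipitates, list it as associated.
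5. Resolve doubts in a core knockdown, if available. Use native and denaturing blots, because a protein can leave the complex without becoming less abundant.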